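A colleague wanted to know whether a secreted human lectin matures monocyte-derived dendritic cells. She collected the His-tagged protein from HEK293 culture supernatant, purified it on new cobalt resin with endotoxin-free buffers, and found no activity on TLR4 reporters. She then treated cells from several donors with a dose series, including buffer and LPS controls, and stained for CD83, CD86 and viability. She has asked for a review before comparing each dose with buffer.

Her comparison is appropriate, and she should go ahead.

The point to check in such a review is the expression host. A negative TLR4 result gives false comfort when protein comes from lipid IVA strains of E. coli, such as ClearColi. Those preparations can retain other bacterial stimulants, probably lipoproteins, that raise the very markers she stained. They need polymyxin B resin and a check on CD14-rich monocytic reporters, since even lines that detect synthetic TLR2 ligands well can largely miss the contamination.

Her lectin was secreted by human cells and handled with clean materials. There was no bacterial host to contribute those contaminants, so adding the resin would cost time and possibly protein without a reason.

She should gate on live single cells, confirm that LPS raised CD83 and CD86, and compare each dose with buffer within each donor, treating donors as the biological replicates. A consistent, dose-dependent rise with preserved viability would support maturation by the lectin. A flat response with a working positive control would mean no detectable maturation at these doses.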